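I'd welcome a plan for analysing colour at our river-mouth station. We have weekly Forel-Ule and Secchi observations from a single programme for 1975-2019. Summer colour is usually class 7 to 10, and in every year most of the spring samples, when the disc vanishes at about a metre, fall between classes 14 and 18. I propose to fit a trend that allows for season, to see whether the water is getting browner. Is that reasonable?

Yes, it is. The thing to consider with a colour series this old is whether it has a run of years with many turbid samples but almost no classes of 12 or more. Some coastal records do, although the evidence is limited. Crews may rarely have used the Ule set, which supplies classes 12-21, or the water may have been greener. A trend across the end of such a run stays unresolved unless equipment records settle the matter.

Your spring readings answer that concern. Turbid water reaches classes 14-18 routinely, in every year and within one programme. A missing Ule set is therefore unlikely, and there is no boundary at which the upper classes begin to appear. You have no reason on this account to leave out early years or to replace colour with Secchi depth.

Remove any entries outside 1-21 as part of normal cleaning. Then fit your seasonal model to the whole of 1975-2019 and report the colour trend with its uncertainty.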